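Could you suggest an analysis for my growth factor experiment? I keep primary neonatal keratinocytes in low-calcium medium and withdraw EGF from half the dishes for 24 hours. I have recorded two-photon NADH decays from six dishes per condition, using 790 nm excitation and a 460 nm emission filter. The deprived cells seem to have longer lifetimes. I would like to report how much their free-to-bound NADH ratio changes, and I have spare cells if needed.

Most people would fit two exponentials, call the fast one free NADH and the slow one bound, and divide the amplitudes. Here that counts keratin as bound NADH. Keratin is abundant even in undifferentiated cells, passes your filter and decays in about 1.5 ns. If it supplies a fraction k of the slow amplitude, you measure roughly (1 − k) times the true ratio, and k is unknown. Mitochondrial masking is unreliable because the signals overlap in the image.

1. Above all, plan to image your spare cells at 720–750 nm, keeping detection near 450–470 nm. Keratin interference grows sharply from about 780 nm, so your present recordings cannot settle the question.

2. Before that session, measure NADH, keratin and a mixture at several wavelengths from 725 to 810 nm. Do the same for your keratinocytes and for fibroblasts. If the keratinocytes approach 1.5 ns while the fibroblasts stay fairly level, suspect keratin. Use one wavelength below the upturn for all dishes.

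3. Fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with your instrument response. Clean residuals do not prove there are only two emitters, and a third term is unlikely to extract keratin.

4. Compare the distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) with and without EGF. This is more repeatable than the separate components, although keratin still contributes. Label a₁/a₂ an apparent free-to-bound ratio.

5. Immunoblot both conditions for keratin. An increase after EGF withdrawal could lengthen lifetimes with no change in NADH.

6. If you can, silence keratin 5 or 14 beside a non-targeting control. A shorter τm would suggest that interference persists at your new wavelength.

Do not turn the knockdown into a correction factor, since it may also affect metabolism, pH or viscosity. Support for this approach comes largely from solutions and monolayers, so let your own sweep and blot decide how firmly you word the conclusion.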